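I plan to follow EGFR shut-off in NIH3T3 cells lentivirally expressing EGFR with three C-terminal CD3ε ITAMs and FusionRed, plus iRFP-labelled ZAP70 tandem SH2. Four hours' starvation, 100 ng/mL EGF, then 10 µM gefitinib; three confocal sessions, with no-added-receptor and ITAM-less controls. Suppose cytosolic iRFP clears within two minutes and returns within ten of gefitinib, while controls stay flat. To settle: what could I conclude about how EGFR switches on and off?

The reporter reads phosphorylation of the added ITAMs, so the receptor being watched carries six extra tyrosines and, when active, bound ZAP70 SH2 domains. Could that load change how it switches on and off?

To overturn the reading, the tag would have to create the EGF response or substantially alter kinase control. It sits at the end of a long, flexible tail, leaving the ligand-binding region, kinase dimer interface and native docking sites intact. ZAP70's tandem SH2 strongly prefers doubly phosphorylated ITAMs and has no catalytic activity, so it should compete little with native adaptors. Prompt recruitment after EGF and release after gefitinib are also what a normally regulated receptor should give. The flat controls show that the movement requires the ITAM-bearing receptor, although they do not test downstream signalling, which is not being measured here.

The most plausible effect is that bound SH2 domains shield the phosphotyrosines from phosphatases. That would slow the return to the cytosol, so it cannot manufacture a fast shut-off. Likewise, the reporter needs time to diffuse and bind, which can only delay the apparent onset. Neither effect undermines a conclusion that both transitions occur within minutes.

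I could therefore conclude that EGF activates the receptor's kinase within two minutes, and that the phosphorylated state needs continuing kinase activity. Once gefitinib blocks that activity, phosphatases remove the phosphates and the reporter is released within ten minutes, even with EGF still present. The sustained signal is thus a balance of ongoing phosphorylation and dephosphorylation, and it can be ended without waiting for receptor degradation, which is generally slower.

The ten minutes includes drug entry, reporter release and dephosphorylation, making it an upper bound on the time needed to clear these sites. It describes shut-off after kinase inhibition, and shows an activated receptor that remains rapidly reversible.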